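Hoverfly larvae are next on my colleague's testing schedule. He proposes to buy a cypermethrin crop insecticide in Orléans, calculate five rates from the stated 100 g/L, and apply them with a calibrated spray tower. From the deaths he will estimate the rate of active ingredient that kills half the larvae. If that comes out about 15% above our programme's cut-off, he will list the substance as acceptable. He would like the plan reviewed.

That margin is too narrow to rest on a label. Crop insecticides and fungicides sold in France assay from about three quarters to 1.4 times their declared strength. A weak bottle would make cypermethrin look safer than it is, and tower calibration would reveal nothing.

He should mix the bottle well and have three separately diluted portions measured by chromatography against a certified standard. A further portion, spiked with a known amount, shows recovery. Poor recovery or disagreeing replicates mean repairing the sampling or assay before touching the doses. If a sound result matches 100 g/L within assay uncertainty, he keeps that figure. Otherwise he multiplies each product volume by 100 ÷ the measured g/L and reports both contents.

"Will that definitely give me the right number?" he might ask.

Not definitely. It corrects a real difference in bottle strength, but a consistent sampling or assay bias could also produce an apparent gap, which is why the mixing and the spike matter. With only 15% to spare, he should assay before spraying.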